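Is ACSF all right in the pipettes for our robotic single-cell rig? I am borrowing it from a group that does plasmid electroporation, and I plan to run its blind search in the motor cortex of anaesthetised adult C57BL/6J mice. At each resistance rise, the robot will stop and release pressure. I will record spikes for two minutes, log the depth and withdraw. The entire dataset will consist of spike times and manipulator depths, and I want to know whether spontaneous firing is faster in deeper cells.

Detecting a neuron and transfecting it are separate achievements, and a pipette filled with artificial cerebrospinal fluid (ACSF) manages the first perfectly well. That is all your experiment asks of it, so yes, use ACSF.

The group lending you the rig has a different requirement. When blind electroporation is used to put plasmid into single neurons in mouse cortex, saline and ACSF find cells but fail to label them. That work calls for complete potassium gluconate internal solution, which does produce labelled neurons.

Your sequence goes straight from recording to withdrawal. You apply no electroporation train, deliver no DNA and need no expression afterwards. Whether the labelling failure comes from ion gradients, conductivity, buffering or missing nucleotides, it concerns a step that your experiment does not contain. Sharing the robot and its search routine does not change that.

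Fill the pipettes with your usual filtered ACSF and collect the two-minute recordings as planned. Divide each spike count by its recording time, and plot those rates against depth.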